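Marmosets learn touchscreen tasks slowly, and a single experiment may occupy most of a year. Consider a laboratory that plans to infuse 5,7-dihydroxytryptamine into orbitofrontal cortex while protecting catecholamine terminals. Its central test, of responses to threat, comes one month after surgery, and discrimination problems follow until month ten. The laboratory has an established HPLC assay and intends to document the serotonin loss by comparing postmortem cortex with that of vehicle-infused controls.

Tissue serotonin can return after a local cortical lesion. The raphe cell bodies largely survive, and their axons probably regrow. In rats, orbitofrontal serotonin can be down by about four fifths at three weeks and back at control levels by about three months, whereas medial prefrontal cortex recovers only partly. Recovery occurs in marmosets too, so a ten-month assay could miss a lesion that was severe during the threat test.

The main remedy is to measure separate animals at the time that matters. Proceed as follows.

1. Place every task on a calendar of weeks since surgery, keeping the decisive test early. An absent effect on a late task might simply reflect restored serotonin.
2. Pilot the timing in marmosets at the intended dose. The rat figures rest on limited evidence and do not supply a recovery curve for another species.
3. Give a verification cohort identical infusions, include its own vehicle controls, and collect tissue at one month. Add a later collection if any conclusion requires continuing depletion.
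4. Size that cohort using n ≈ 16 × (SD/difference)² + 1 per group, for 80% power at a two-sided alpha of 0.05. An assumed SD of 25 percentage points and a 60-point deficit call for four per group. Substitute pilot estimates and allow for losses.
5. Measure noradrenaline, dopamine and adjacent cortex as well, comparing raw concentrations with controls. Adjacent tissue makes a poor internal reference because its serotonin can rise after the lesion.

Read the ten-month assay as a description of recovery. Enlarging the terminal groups cannot expose a deficit that has gone, and a normal value is no reason to discard a monkey's behavior. The verification cohort establishes what the procedure does at one month, although it cannot certify the lesion in each tested animal.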